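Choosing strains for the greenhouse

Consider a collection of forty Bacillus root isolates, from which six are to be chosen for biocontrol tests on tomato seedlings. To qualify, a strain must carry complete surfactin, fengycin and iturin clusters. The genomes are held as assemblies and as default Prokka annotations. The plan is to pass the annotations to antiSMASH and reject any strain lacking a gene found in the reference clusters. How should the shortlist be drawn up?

Judge completeness from the assemblies. Default Prokka discards a coding sequence that overlaps a predicted RNA, even an opposite-strand tRNA, so an intact cluster can reach antiSMASH a gene short and cost you a good strain.

Give antiSMASH the unannotated FASTA of every isolate and reference, with `--genefinding-tool prodigal`. Match genes by protein similarity and order, and check remaining absences with tblastn. Count a recovered gene with close homologues as present, noting the disagreement with Prokka. Choose the six from the strains whose clusters are complete on that basis.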